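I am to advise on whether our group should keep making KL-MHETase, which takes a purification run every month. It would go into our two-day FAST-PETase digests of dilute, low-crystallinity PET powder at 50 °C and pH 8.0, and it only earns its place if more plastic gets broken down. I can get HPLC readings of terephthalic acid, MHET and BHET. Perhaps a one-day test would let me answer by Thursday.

That test could make me scrap a useful enzyme. Free KL-MHETase gives purer product but lower conversion at 24 hours, while a middling dose leads by 48. Labs disagree, so I'll check our own preparations.

I'll fix FAST-PETase, add zero, one-third or one molar equivalent of KL-MHETase in triplicate, and sample both days. For conversion, I'll multiply the three products' summed moles by 192.2 g/mol and divide by initial grams of PET. If a blend beats FAST-PETase alone at 48 hours, we keep making it. Otherwise, I'll try less before recommending we stop.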